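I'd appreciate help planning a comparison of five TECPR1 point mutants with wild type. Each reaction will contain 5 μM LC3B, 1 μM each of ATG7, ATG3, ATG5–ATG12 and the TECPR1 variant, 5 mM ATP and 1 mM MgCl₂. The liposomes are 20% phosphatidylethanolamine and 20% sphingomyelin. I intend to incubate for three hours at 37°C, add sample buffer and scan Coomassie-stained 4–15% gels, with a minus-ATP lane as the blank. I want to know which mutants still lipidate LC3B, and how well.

The main change I'd make is to separate membranes from solution before running the gel. Under your conditions, ATG7 and ATP turn some LC3B into a soluble form with the same mobility as LC3B-II. An inactive mutant could therefore seem to retain activity. Your blank would look clean anyway, since neither fast species forms without ATP.

1. For wild type and every mutant, prepare a complete reaction and one lacking ATG3. The latter cannot lipidate LC3B but still makes the soluble form. Keep your minus-ATP blank as well.
2. Incubate as planned, but add no detergent or sample buffer at the end, because the liposomes must stay intact.
3. Centrifuge all reactions and controls. A suitable setting is 68,000 rpm in a TLA100.1 rotor for 15 minutes.
4. Transfer the entire supernatant to a fresh tube. It contains unmodified LC3B-I and the soluble fast species, while LC3B-II stays with the membrane pellet. Liposomes that fail to sediment will make your values too low, so try extending the spin or using flotation if they come down poorly.
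5. Use sample buffer to bring each pellet and its supernatant to identical final volumes. Run equal volumes side by side and stain with Coomassie.
6. Measure every LC3B band in each pair of lanes, and calculate % lipidated = 100 × fast pellet band / all LC3B bands in pellet and supernatant. The supernatant's fast band counts only toward the total. When the pellet has negligible LC3B-I, this reduces to the percentage of LC3B pelleted.
7. Subtract the percentage obtained for the same variant without ATG3, since protein can reach the pellet without being conjugated.

Compare each mutant's corrected value with that of wild type. Score a mutant as still lipidating LC3B when its complete reaction reproducibly exceeds its own no-ATG3 background, however strong its fast supernatant band looks.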